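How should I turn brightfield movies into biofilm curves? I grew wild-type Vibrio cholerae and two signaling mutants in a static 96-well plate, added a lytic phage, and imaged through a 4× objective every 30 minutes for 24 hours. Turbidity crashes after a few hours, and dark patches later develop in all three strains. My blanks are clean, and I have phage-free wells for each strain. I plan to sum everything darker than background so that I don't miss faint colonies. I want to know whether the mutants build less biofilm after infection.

Best answer: Dark patches in a lysed culture can arise in two ways. Cells can build matrix and grow as biofilm, or they can gather without matrix, possibly pushed together by polymers from burst cells. Matrix-deficient strains can form large aggregates of this second kind even when wild type forms none. Your sum would count them, and they could supply most of a mutant's signal, hiding or even reversing its defect. Blanks and phage-free wells may never show them.

The essential step is to calibrate on a strain that cannot make matrix, grown with phage.

1. Run a matrix-null strain, such as a vpsL deletion, with and without phage beside your strains for all 24 hours. A regulatory mutant is no substitute, since it may still make matrix.
2. Invert each image, normalize local contrast, apply a Gaussian blur, use one fixed threshold, and median-filter the mask.
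3. Compare connected-component areas in infected null wells with those of wild-type biofilms over time. The unwanted objects may be the larger ones, so removing specks will not suffice.
4. Choose a maximum area that rejects the aggregates but retains mature wild-type colonies, and apply it to every well.
5. Sum inverted intensity within the retained mask to get biomass. Report the excluded aggregates as a separate phenotype.
6. Check held-out wells before freezing the settings. The infected null should score near zero, merged wild-type colonies and small mutant colonies should survive, and nearby cutoffs should give the same conclusion.
7. Confirm the ranking with a matrix stain or reporter, because a filter tuned to remove mutant objects cannot itself prove a defect.

If the sizes overlap or the biofilm is confluent, label the matrix instead. Evidence for this filter comes from one species and one phage, so let your infected null wells decide whether you need it.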